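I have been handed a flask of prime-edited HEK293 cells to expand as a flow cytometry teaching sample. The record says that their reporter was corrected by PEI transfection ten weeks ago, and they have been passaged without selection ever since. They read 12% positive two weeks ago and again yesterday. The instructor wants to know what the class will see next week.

I will tell her to expect about 12% and expand the cells normally. I would distrust that forecast if it rested on a reading taken around 72 hours after PEI. At that stage, edited cells can still be overtaken by their neighbors, probably because they absorbed the most toxic dose.

This transfection was ten weeks ago, however, so any such setback is long over, and the two recent readings agree. I have no reason to run competition mixtures or change delivery. A routine check before class will do.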